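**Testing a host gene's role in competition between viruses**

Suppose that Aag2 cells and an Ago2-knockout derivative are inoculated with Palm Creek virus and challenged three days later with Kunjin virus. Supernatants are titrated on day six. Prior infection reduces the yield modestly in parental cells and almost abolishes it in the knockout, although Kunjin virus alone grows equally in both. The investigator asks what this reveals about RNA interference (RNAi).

The customary analysis compares fold reductions between lines, but this assumes that both tolerate the first infection. Without RNAi, a benign virus can cost a culture most of its viability, and failing cells produce little challenge virus. Equal seeding cannot prevent deterioration after challenge, and controls lacking the first virus cannot reveal it.

Establish cell health before interpreting the gene's role:

1. Keep mock wells and wells given only Palm Creek virus for each line through day six.
2. Inspect them daily and assay replicate wells by MTT, including at harvest.
3. Express viability within each line as 100 × infected signal / mock signal.
4. Present it beside exclusion, calculated as log10(challenge-only titre / pre-infected titre).

Comparably healthy lines permit the genetic comparison. If the knockout is sicker, its stronger suppression probably reflects injury. It shows neither that Ago2 opposes exclusion nor that Ago2 is unnecessary, since injury could hide the disappearance of the normal mechanism. Base the main analysis on parental cells.

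The evidence for this problem is narrow and correlational, so measure its extent with your own virus.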